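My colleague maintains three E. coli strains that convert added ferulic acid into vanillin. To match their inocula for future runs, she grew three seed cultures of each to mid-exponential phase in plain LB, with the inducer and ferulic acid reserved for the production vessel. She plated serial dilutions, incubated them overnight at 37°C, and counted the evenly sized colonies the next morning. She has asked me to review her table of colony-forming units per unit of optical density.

Counting once on the morning after plating is standard practice, and its weakness is that it misses any survivor that has yet to form a visible colony. That matters when cells have been stressed by making a product. Colonies can then keep emerging for around five days, and a strain that recovers slowly may have far more survivors than a close relative that recovers quickly. Such plates need recounting until each strain's total stops rising.

These seed cultures, however, received neither inducer nor ferulic acid. They were growing exponentially and had no substrate from which to make vanillin, so there was no product injury to recover from. The even colony sizes fit that reading.

Her overnight counts are therefore appropriate, and my review comes down to arithmetic. For plates with about 30–300 colonies, divide the count by the milliliters plated and by the dilution expressed as a fraction. Divide that result by the culture's optical density, then average the three cultures. She can set her inocula from those values.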